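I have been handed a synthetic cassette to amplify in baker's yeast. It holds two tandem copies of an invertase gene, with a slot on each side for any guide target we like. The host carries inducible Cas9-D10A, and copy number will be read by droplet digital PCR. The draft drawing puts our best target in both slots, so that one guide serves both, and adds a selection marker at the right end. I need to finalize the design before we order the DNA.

The matching slots are what I have to change. Repeats are added when a fork breaks at a nick and restarts out of register, so doubling up on our best target looks efficient. But two strong nicks can yield less than the sum of their separate effects, and a symmetric cassette may not expand at all. Perhaps breaking both ends at once spoils repair, though that is unproven. I want one strong side and one gentler side.

1. I will rank candidate targets by single-nick expansion, or with a plasmid reporter that regains fluorescence through nick-induced recombination. Software scores predict this poorly.
2. Our best target keeps one slot. The other gets a different target with about a third to half of its solo rate, and I will express both guides. I will order a version with a weak partner too, since a guide that barely works alone can multiply a strong one's effect.
3. I will include a replication origin in the repeated unit, because it improves expansion.
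4. In each finished cassette I will run both single guides, the pair and a no-guide control. That marker could push the right target away from the repeats and weaken it, so only strength measured in place counts.
5. I will induce at least three cultures per condition for about three days. Generations are log2(final density / initial density), summed over passages, and rate is (final copies − initial copies) / generations. Reading copies by droplets changes none of this.
6. I will divide the pair's rate by the summed solo rates to get synergy, and test the interaction by two-way ANOVA, correcting for multiple comparisons.
7. The highest absolute gain wins, because tiny solo rates flatter the ratio. If expansion stalls, I will try weakening one side.

Few pairs support this rule and no best ratio is known, so my controls have the last word. Finally, I will confirm tandem structure with long reads and pick clones by invertase activity.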